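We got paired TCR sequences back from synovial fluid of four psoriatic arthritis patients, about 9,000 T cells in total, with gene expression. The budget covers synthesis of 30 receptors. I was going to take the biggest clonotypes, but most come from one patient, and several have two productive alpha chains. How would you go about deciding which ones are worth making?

I'd rank clonotypes within each patient, using both expansion and cell state. Size alone can favor virus-specific bystanders and whichever patient yielded most cells.

- Spend about 20 constructs on the best four to six per patient. Favor clones with at least three cells and signs of antigen engagement, such as PDCD1, CXCL13, HLA-DRA or cycling. I'd lean toward CD8 cells, including ZNF683-positive resident cells, given the disease's class I associations.
- Spend about five on similar TCRs found across patients sharing an HLA allele, even if the clones are small. TCRdist or GLIPH2 will find candidates.
- Keep four for alternative alpha chains and one for a control TCR of known specificity.

First remove doublets, MAIT and iNKT cells, and convincing HLA-matched viral hits in VDJdb.

Two productive alphas are common. If both recur with the same beta across the clone, make both pairings, because transcript abundance won't reliably identify the relevant one. If the second appears in just one cell of a large clone, use the dominant pair. Between otherwise equal candidates, take the single-alpha clone.

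If a patient has few convincing expansions, give their slots to the others. Get HLA typing before ordering, and if you have paired blood, bulk TCR beta sequencing will show which clones are enriched in the joint.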